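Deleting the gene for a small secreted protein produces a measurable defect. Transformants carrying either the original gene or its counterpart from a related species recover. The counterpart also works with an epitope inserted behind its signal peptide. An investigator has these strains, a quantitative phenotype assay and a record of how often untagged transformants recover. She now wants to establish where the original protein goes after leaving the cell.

A quick image of the matching native fusion could present the location of a dead protein as that of a working one. To see why, consider what produces each observation.

Rescue requires both an active protein and a line that expresses it adequately. Two orthologs rescue because they preserve the features needed for function. Their terminal packing, surface charge and processing may nevertheless differ, and these can determine what an insertion does. At about 22 residues, 3xFLAG adds over a quarter to an 80-residue chain. Export, meanwhile, is directed by the signal peptide and can continue after activity is lost. The procedure follows from these facts.

1. Since shared function does not fix tag tolerance, regard each combination of protein, tag and site as unknown, with zero activity possible. Important residues near the site worsen the outlook. Evidence is too sparse to give odds or a safe sequence identity.
2. Since every line inherits its construct's defect, vary constructs first. Make the desired fusion, one with a shorter tag and one at another site, and retain the tagged ortholog.
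3. If a fraction p of untagged lines rescues, n independent lines of an equally active fusion all fail with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), rounded up. For p = 0.5, pilot five lines.
4. Since activity may be partial, quantify it beside wild type, mutant and untagged complement. Check size and secretion too. Repeated failure despite intact, exported protein calls for redesign, and only rescue justifies expansion.
5. Since all native fusions may fail, be ready to image the functional ortholog as a declared surrogate.
6. Since a surrogate is a different molecule, locate the untagged native protein by fractionation and western blotting, using compartment markers and a control for broken cells.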